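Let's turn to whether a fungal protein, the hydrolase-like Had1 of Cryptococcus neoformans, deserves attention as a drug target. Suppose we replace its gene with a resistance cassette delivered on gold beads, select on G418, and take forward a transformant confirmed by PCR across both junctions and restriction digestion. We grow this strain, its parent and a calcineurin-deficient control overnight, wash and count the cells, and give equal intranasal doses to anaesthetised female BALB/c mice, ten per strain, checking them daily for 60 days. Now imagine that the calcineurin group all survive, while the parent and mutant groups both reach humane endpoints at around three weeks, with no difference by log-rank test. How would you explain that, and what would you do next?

We notice that the result rests on one biolistic transformant, with no complemented strain. Bombardment can introduce extra insertions or unrelated mutations, which would matter greatly if the mutant were attenuated, since we might blame the wrong gene. Here, however, a second change would have to restore virulence almost exactly to the parental level. Stray damage is much more likely to weaken a strain, so we can set this aside. The junction checks support correct replacement, and survival of the calcineurin group shows that our experiment detects strong attenuation.

We therefore conclude that Had1 is not required for lethal infection in this model, either because its activity matters little in the host or because another protein covers for it. Ten mice per group could miss a modest delay, but we want a drug target whose loss has a large effect, and an inhibitor is unlikely to achieve more than deleting the gene. We would record the negative result, deprioritise Had1 as a stand-alone target and move to the next candidate.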